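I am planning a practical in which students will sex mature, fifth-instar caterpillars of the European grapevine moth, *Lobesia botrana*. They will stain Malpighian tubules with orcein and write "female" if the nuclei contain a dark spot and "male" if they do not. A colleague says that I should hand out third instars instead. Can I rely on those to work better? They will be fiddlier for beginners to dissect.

Yes. Third-instar females show a single, clear spot, the W chromosome body, in their oval, lower-ploidy nuclei. By the fifth instar it is tiny, and some nuclei show none, so students could label females as male even with excellent staining.

The younger stage dependably gives a clearer body, while the accuracy of the class's calls is confirmed with independently sexed controls of that same age. Fix the tubules briefly in Carnoy fixative and stain with 1.5% lactic acetic orcein. Run the practical on third instars, with a known female and male slide at each bench.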